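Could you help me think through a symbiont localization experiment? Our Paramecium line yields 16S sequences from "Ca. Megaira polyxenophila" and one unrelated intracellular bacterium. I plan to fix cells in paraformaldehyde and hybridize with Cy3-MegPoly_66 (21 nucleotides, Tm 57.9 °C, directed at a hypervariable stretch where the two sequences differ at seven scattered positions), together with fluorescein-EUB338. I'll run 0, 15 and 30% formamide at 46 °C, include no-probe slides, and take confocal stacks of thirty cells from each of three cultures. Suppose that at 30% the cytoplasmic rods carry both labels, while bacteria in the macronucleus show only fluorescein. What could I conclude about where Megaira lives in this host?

The main question is whether your probe could bind another organism's rRNA. Seven scattered mismatches in 21 nucleotides leave no stable duplex with the second symbiont at 46 °C in 30% formamide, and the Cy3-negative macronuclear bacteria demonstrate that discrimination within the same cell. Another Megaira species might bind, but your sequences give no sign of one. Ingested bacteria would cluster in food vacuoles, which your stacks can distinguish, and would still need a matching target.

Could Megaira be in the macronucleus but lose its signal along the way? The fluorescein there shows that fixation preserved the rRNA and that a similarly sized probe reached it. The cytoplasmic Cy3 shows that MegPoly_66 stays bound through your washes. Poor access or excessive stringency is therefore an unlikely explanation, and the no-probe slides cover autofluorescence.

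You could conclude that Megaira lives in the cytoplasm of this line and is not detected in the macronucleus under your culture conditions. The macronuclear bacteria are a different organism, most likely the source of your second 16S sequence, although naming them definitively would take a probe of their own.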